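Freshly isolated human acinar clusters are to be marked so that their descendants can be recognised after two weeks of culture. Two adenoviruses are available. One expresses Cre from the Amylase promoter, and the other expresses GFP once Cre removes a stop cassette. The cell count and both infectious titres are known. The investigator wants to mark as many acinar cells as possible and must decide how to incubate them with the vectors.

**1. Why does a longer exposure in the ordinary incubator fall short?**

Cre production needs an active Amylase promoter. Warm acinar cells rapidly lose their differentiated state, so the hours gained for delivery are also hours in which that promoter declines.

**2. What should the investigator do instead?**

Expose the cells overnight at 4°C, where they remain acinar and can still be transduced. Use washed clusters in cold, serum-free medium, with each stock's volume equal to 100 × cell number ÷ infectious titre. Then wash, add medium containing 5% fetal bovine serum, and transfer to 37°C for expression. Both the cold and the duration matter, as three cold hours can do worse than three warm ones.

**3. When and how should success be judged?**

Count green cells per nucleus after about five warm days, because chilled cells make almost no reporter. Expect a little under a third at best. Support for the method is limited, so run a warm overnight sample from the same donor, along with a reporter-only sample to reveal leakiness.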